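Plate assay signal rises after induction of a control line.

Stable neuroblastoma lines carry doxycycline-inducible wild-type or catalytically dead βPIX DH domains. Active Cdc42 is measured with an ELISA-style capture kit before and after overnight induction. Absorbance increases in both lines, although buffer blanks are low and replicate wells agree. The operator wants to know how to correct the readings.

The usual correction treats the mutant's increase as an induction artifact and subtracts it, which may discard real activation. Non-muscle myosin II inhibits Dbl-family GEFs by binding the DH domain. Once induced, even an inactive domain can compete for myosin and apparently liberate endogenous GEFs.

To separate these explanations, run an inducible tag-only line with the same doxycycline dose, medium and harvest time. Divide each blank-corrected reading by total Cdc42, then by the corresponding value for the induced tag-only line. If the tag-only line rises just as much, investigate the induction conditions. If only the fragment lines rise, and do so similarly at matched expression, suspect competition for the inhibitor.

Follow up by capturing endogenous βPIX through an epitope outside its DH domain. Induction should reduce the myosin IIB recovered per unit of βPIX. Check that this persists with dominant negative PAK1, since Cdc42 activation can also cause dissociation.

Not every laboratory finds this behavior, so verify it in each line, and do not extend it to full-length dead GEFs.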